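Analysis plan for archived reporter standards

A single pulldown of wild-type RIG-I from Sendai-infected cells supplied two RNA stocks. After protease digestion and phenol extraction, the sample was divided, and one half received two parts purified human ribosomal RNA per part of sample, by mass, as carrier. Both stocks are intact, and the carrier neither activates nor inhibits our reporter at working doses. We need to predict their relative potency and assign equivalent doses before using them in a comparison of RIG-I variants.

The carrier-containing stock should have about one-third of the activity per nanogram of total RNA. We will calculate its expected relative potency as sample mass divided by the sum of sample and carrier masses.

Such arithmetic badly overestimates activity when host RNA competes for a sensor that cannot let it go. In infected cells, hydrolysis-deficient RIG-I seems to become so occupied with host duplexes that it collects little viral ligand, and its bound RNA barely stimulates reporters. Here the ribosomal RNA entered after capture was complete and the protein had been removed. It had no opportunity to change what RIG-I collected, so both halves contain the same amount of stimulatory RNA.

We will accordingly pair 75 ng of the plain stock with 225 ng of the supplemented stock and prepare twofold dilutions of each, keeping the ratio of transfection reagent to RNA constant. After subtracting mock-transfection readings, we will compare the total masses needed for equal responses below saturation. We expect a roughly threefold shift and will label each stock with its carrier-free equivalent concentration.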